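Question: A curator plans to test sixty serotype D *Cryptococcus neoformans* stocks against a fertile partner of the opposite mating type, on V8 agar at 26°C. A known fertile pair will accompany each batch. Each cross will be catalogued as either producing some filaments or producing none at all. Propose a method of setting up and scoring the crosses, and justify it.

Model answer: The economical choice is one inspection long after the stimulus. Such endpoints can misrank responses, because an early leader may stop and be overtaken. Thus a cross lacking a mating repressor can filament by about 8 hours yet later have a thinner fringe than wild type. Findings differ between labs, so rankings should be checked against onset and the sparse interior of dilute spreads.

That error concerns amounts, whereas this catalogue records complete sterility, for which ordinary spots are adequate. An overtaken cross still has filaments and still scores positive.

Mix the partners equally, spot them densely, and incubate for several days. Once the fertile control has a clear fringe, examine each edge microscopically and record filaments as present or absent.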